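After a night in darkness, isolated leaf cells can hold a tagged membrane protein in the chloroplast's fluid interior. In light, it reaches the internal membranes, probably because illumination supplies the proton gradient for insertion. A correctly built protein thus depends on its host's condition to finish its journey.

**Exercise**

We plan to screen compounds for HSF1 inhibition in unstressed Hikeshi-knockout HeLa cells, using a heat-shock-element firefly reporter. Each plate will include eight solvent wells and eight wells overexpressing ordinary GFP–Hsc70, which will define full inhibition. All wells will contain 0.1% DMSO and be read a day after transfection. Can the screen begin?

**Solution**

The positive control also has a journey to finish. Its destination is the nucleus, where HSF1 acts, and losing the carrier Hikeshi interrupts delivery much as darkness does in leaf cells. Overexpression doesn't repair this. Indeed, untargeted Hsc70 makes these cells brighter, possibly by protecting luciferase, its cytoplasmic client. The inhibition scale would be inverted, and true inhibitors would score negatively.

Rebuild the control with a classical nuclear localisation signal. On a pilot plate, titrate it beside the original, verify nuclear fluorescence, and restore Hikeshi in separate wells as an independent rescue. Begin screening with a dose that reduces both luminescence and HSPA1A mRNA.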